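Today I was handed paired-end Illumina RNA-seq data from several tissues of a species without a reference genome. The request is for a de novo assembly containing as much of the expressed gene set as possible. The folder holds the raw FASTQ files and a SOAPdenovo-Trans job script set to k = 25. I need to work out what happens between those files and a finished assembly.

Ordinarily I would trim as little as possible and let the assembler handle errors, but that assumes a tolerant assembler. With this script, it could leave me with only about half the BUSCO genes I might otherwise get. Residual errors or adapters breaking up the graph are the likely explanation, though an unconfirmed one.

So my first decision is the program. Given a free choice, I'll default to Trinity or Trans-ABySS, where light trimming tends to gain a few genes and strict trimming gives a cleaner result.

Either way, the raw reads go through Rcorrector. I'll archive the originals for variant work, because if this species is polyploid, correction could erase true differences between gene copies.

If SOAPdenovo-Trans stays, the essential step comes next. I'll run Trimmomatic with adapter clipping, then `SLIDINGWINDOW:4:15`, then `MINLEN:30`. Having corrected the reads doesn't excuse me from this. If the log shows that around a quarter have gone, I must leave the settings alone, since what I have to deliver is genes.

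I shouldn't inherit k = 25 unquestioned, either. With strictly filtered input, k = 21 or several k-mers can rival or surpass Trinity for completeness. I'll test both against it, watching for shorter or less accurate transcripts when combining k-mers.

Every library should contribute. I'll make one pooled assembly and one from separate assemblies merged and clustered, then count complete and duplicated BUSCO genes. Pooling can lose genes, while merging can leave redundant copies.

Finally, support for Q15 is limited, so I'll assemble identical libraries under both trimming regimes and judge BUSCO recovery, open reading frame content and mapping back. Should all three look poor, particularly with high GC content, I'll hunt for adapters and tighten the trimming before suspecting depth.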